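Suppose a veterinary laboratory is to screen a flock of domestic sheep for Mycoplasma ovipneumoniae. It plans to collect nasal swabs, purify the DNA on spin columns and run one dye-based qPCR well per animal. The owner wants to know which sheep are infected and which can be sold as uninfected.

**1. Why might this plan fail?**

Sheep swab extracts can carry an unidentified inhibitor. With an affected assay, undiluted nasal DNA misses most infected animals.

**2. What should change?**

Swab the nasopharynx, which yields more positives. Run each extract undiluted and at 1:10 in PCR-grade water, using 2 µl per 20 µl reaction. Accept amplification with the correct melt peak in either well.

**3. Do two negative wells clear a sheep?**

No, about a quarter of infections can still escape. First cross-check the nasopharyngeal extract by conventional 16S or nested rpoB PCR, and sequence any product.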